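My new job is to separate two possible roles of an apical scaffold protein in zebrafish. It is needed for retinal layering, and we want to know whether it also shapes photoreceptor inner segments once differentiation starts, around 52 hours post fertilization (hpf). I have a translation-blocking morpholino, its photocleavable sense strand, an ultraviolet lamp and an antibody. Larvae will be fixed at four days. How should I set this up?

The same protein serves in two consecutive periods, and all I can do is prevent more from being made. Closing a tap doesn't empty the basin. Whatever was made for the first period can spill into the second, until turnover removes it.

In my case, scaffold made for layering could still be there when inner segments form. If I waited until just before 52 hpf to protect the layers, I would expect normal photoreceptors whether or not they need it, and might report that there is no late role.

The working figure for polarity proteins in these cells is a lead of about 22 hours, with ten being too little. Slow protein loss is the probable reason, though that is unmeasured. So my starting point is light at 30 hpf. That falls inside the stage I want to spare, but the remaining scaffold will probably see layering through.

I will anneal the strands at about 1:1 and first find an exposure that reproduces the conventional knockdown when given at 5 hpf, allowing up to about 20 minutes. Then I will try 24, 30, 36 and 42 hpf, with injected siblings left unlit until fixation. A few from each group get stained at 52 hpf. The full experiment will use the latest time that clearly shortens the apical domain without disturbing the layers.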